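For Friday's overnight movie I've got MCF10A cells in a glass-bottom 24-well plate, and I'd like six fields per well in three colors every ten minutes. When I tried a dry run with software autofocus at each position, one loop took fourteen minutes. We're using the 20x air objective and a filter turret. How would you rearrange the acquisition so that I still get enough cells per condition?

I'd drop software autofocus at every position and go to four fields per well. Assuming you're using all 24 wells, you now spend about 5.8 seconds on each of 144 positions. With 96 positions at five seconds or less, the loop fits in eight minutes and leaves some slack.

Use hardware focus lock if you have it. Otherwise, save a Z position for each field, autofocus once per well in transmitted light over about 10 microns either side, and apply that correction to the other fields. Let the plate warm on the stage for an hour before setting focus, since most drift happens early.

The turret is probably your next biggest delay. If the software allows, take all four fields in one color before switching, which cuts filter changes from twelve to three per well. That adds stage moves, so time both orders and check that the channels overlay. Keep fields close together near the well center without overlapping their illumination, and snake through the plate. Binning 2x2 shortens exposures and is fine for nuclei.

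You should still have plenty of cells. At 30 to 40% confluence, a typical sCMOS field at 20x holds very roughly 50 to 100, giving 400 to 800 per condition with duplicate wells. Count a field on your camera and allow for losing perhaps a third of the tracks, because MCF10A cells wander. Avoid seeding more densely, as crowding changes their cycling and signaling.

If the loop is still too slow, three fields per well takes about seven minutes with your existing settings. If you only need nuclear intensities, two fields at 10x cover more area than six at 20x. Keeping six fields at fifteen minutes suits slow readouts, but makes tracking harder.

Before Friday, run the final setup for an hour at 37 degrees with file saving on, and check focus in the corner wells.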